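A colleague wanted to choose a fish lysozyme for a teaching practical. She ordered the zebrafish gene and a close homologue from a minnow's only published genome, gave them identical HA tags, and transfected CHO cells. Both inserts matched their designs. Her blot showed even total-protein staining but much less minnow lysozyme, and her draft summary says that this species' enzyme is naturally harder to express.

That conclusion could credit the species with a mistake in its database record. Synthesis copies such mistakes, however well matched the constructs are. RefSeq's rhesus lymphocryptovirus gH illustrates the danger, since a suspected assembly error around residue 614 preserves the reading frame while eliminating a cysteine and badly impairing expression.

She should sequence the minnow gene independently and examine each residue against the record and other lysozymes, particularly conserved cysteines. If reads and conservation favour a change, she should alter only that segment and repeat the blot with both versions. Restored expression would identify the cause.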